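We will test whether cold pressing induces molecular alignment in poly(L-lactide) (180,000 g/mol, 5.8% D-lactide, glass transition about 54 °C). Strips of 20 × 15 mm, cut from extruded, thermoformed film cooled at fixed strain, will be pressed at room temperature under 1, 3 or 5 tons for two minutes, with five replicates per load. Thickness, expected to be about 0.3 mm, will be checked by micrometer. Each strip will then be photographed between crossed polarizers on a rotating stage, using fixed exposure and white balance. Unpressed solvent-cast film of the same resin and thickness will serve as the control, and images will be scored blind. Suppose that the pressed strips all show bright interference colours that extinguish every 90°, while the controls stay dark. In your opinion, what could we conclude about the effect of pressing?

Bright colours that extinguish every 90° tell me that a strip is birefringent, with a consistent axis in its plane. That fits molecular alignment, but it doesn't tell me when the alignment arose, so I need to ask what else separates the strips from the controls.

The strips were extruded, thermoformed and cooled at fixed strain, which stretches the chains and freezes them in place. Room temperature is about 30 °C below the glass transition, so that orientation will persist. Solvent-cast film has no such history and should be nearly isotropic in its plane. Matching resin and thickness therefore leaves a major difference uncancelled.

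Could the inherited orientation be large enough? At 0.3 mm, a birefringence of only 0.002 gives 600 nm of retardation, enough for vivid colour. Drawn polylactide can reach roughly 0.01 or more, so I would expect these strips to be coloured before they ever reach the press.

Pressing could still contribute. The loads correspond to about 33, 100 and 160 MPa, and the upper two might cause some yielding, although friction at the platens strongly constrains such a thin strip. But even spreading would tend to produce radial patterns or no preferred direction in the plane. Extinction of a whole strip at once fits an existing draw direction better.

I would conclude only that the two films differ in birefringence, most likely because of extrusion and thermoforming. The result would not show that pressing induces alignment. To test that, I would measure each strip's retardation and extinction direction before and after pressing, using a compensator and dividing retardation by the thickness at each stage. I would also include unpressed strips from the same sheet and press some solvent-cast film. A load-dependent change from each strip's own baseline, or lasting birefringence appearing in the cast film, would be evidence of a pressing effect.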